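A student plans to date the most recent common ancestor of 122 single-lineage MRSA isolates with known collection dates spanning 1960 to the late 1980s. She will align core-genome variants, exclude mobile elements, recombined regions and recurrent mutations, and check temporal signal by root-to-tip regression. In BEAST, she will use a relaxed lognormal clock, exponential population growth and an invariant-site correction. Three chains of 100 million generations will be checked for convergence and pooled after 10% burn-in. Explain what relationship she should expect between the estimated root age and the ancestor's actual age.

Dated tips allow the substitution rate to be estimated from the extra divergence of later isolates, and that rate converts the depth of the tree into years. S. aureus accumulates roughly three core-genome substitutions a year, so nearly three decades of sampling should add around 80 along a lineage. That is ample signal, which her regression will check. Excluding mobile elements and recombination removes variation that does not follow the clock, and the invariant-site correction keeps branch lengths properly scaled.

One might wonder whether the root date would merely reflect her choice of clock and growth model. Those choices dominate when temporal signal is weak or the root lies far beyond the sampling window. Here, 122 genomes constrain the rate, and the earliest come from the very beginning of recorded MRSA, so they should lie close to the root of a single lineage. The extrapolation is therefore short. The relaxed clock accommodates rate differences among branches, and exponential growth is reasonable for an emerging clone. Other sensible models might move the date by a few years or change the interval's width, but are unlikely to move it by decades.

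With temporal signal confirmed and the chains converged, she should expect the estimated root age to be close to the actual age of these isolates' common ancestor, probably within several years, with the true value likely to fall inside the 95% credible interval.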